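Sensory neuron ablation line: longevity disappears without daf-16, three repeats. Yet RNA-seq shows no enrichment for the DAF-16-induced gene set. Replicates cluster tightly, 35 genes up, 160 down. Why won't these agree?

They may already agree: you've tested only the induced targets, and most of your changes are downward. I'd consider these in order:

1. The DAF-16 signature is among the 160 down genes. Sensory mutants can need daf-16 while sod-3 and mtl-1 stay flat and mainly the repressed (class II) targets fall. That's the pattern in young daf-10 adults, though your ablation may differ. Test your down genes against several independent class II lists with a hypergeometric test, using expressed genes as background. Look for dod-17, dod-24 and C32H11.4, and for insulin-like peptides such as ins-7. Set aside transcripts from the ablated neurons first, since those drop simply because the cells are gone. Test DAF-12 and pathogen-response lists too, because they share many of these genes.

2. The signal is diluted across tissues or the test misses it. With only 35 genes up, an overlap test has little power. Run ranked GSEA on all expressed genes, using the Murphy or Tepper class I and class II sets separately, plus tissue-specific targets. These largely come from daf-2 mutants, so your line may engage only a subset.

3. You sampled at the wrong time or under different conditions. DAF-16 may engage later in adulthood. Run qPCR for sod-3, mtl-1, dod-3 and the repressed targets above on days 1, 4 and 7, matching the food, temperature and FUdR to your lifespans.

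4. DAF-16 is permissive. Its basal activity may be needed while another pathway drives the extension. This becomes likelier if the other checks are negative, and I'd then use WormCat and promoter motif analysis to find candidates.

Do the reanalysis first, as it takes an afternoon. If it's negative, image endogenously tagged DAF-16 in the ablation line across those ages, especially in the intestine, scoring within five minutes of mounting to avoid stress-induced nuclear entry.

Overlap alone won't establish the cause. For qPCR or further sequencing, use control and ablated worms on identical bacteria, each with and without daf-16, in four replicates, and test the interaction to find which changes need DAF-16. Do the same with daf-12 if its targets turn up. If expression remains uninformative, tissue-specific auxin depletion of DAF-16 during lifespans will tell you where it's required, whether or not the usual targets move.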